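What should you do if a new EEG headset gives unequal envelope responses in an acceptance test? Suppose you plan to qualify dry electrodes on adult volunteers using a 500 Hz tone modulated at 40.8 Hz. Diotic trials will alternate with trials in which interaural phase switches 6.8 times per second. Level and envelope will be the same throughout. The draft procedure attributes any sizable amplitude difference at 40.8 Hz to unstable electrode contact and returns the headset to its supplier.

Suspect the acceptance criterion before the headset. In right-mastoid recordings from mostly older adults, switching this tone between ±90° yields a larger average auditory steady-state response (ASSR) than diotic presentation. Working hardware can therefore fail your test. Other electrode positions and volunteers may change how large the gap is, or which way it runs.

The switching response has a harmonic at 6 × 6.8 = 40.8 Hz. If that harmonic is what raises the amplitude, the headset is just faithfully recording two responses in one bin. Lengthening the epochs cannot pull coincident frequencies apart.

Work through the following steps.

1. Change the test stimulus if you can, as this is the most useful fix. Set modulation to 81.6 Hz and leave switching at 6.8 Hz. In the mastoid arrangement described above, the ASSRs then show no detectable difference. The switching response gets bigger too, without a detectable gain in signal-to-noise ratio, so do not shorten the test.

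2. Run an interleaved pilot on the headset. Confirm that the ASSR is well above noise, because agreement between two noise measurements says little about the device.

3. Compare conditions at the modulation rate and the harmonics on either side. Use 74.8 and 88.4 Hz for the new stimulus, or 34.0 and 47.6 Hz for the original. Peaks confined to switching trials show that the switching response reaches this part of the spectrum.

4. Compare noise in nearby nonharmonic bins and the proportion of epochs rejected for artifacts. High or unequal values are a reason to inspect contacts, cables and fit. When both match, an ASSR difference in either direction is insufficient grounds for failure.

5. If the test software fixes modulation at 40.8 Hz, try grading on noise and rejection rates, and assess envelope pickup from diotic trials alone.

Write 81.6 Hz into the procedure once the pilot supports it, and do not return a headset solely for a mismatch at 40.8 Hz.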